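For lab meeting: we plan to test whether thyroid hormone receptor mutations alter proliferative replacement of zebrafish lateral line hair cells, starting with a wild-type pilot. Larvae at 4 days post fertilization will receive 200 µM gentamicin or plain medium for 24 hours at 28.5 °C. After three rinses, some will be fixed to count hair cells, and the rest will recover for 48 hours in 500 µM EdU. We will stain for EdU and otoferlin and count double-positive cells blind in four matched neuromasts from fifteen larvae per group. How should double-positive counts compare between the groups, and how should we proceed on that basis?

Your double-positive count records hair cells whose precursors were in S phase while EdU was present, so it depends on both the injury and its timing.

A neuromast at this age has roughly ten to fifteen hair cells, and 200 µM gentamicin for a day should kill most mature ones. Your post-rinse counts will reveal incomplete killing. Untreated neuromasts are still growing and should gain a few labelled hair cells, which your control measures. Fifteen larvae per group should resolve a difference of several cells per neuromast, taking the larva as the replicate, and 48 hours is enough for new cells to express otoferlin.

The timing of division is more troublesome. Although gentamicin has a delayed component of toxicity, at this dose substantial killing begins within the first few hours. From my recollection of acute aminoglycoside injury, supporting cell DNA synthesis peaks roughly 12 to 24 hours after damage. Much of that wave would therefore fall before your EdU arrives. Each precursor typically divides once to make two hair cells, so one that finishes S phase before the rinse yields an unlabelled pair. Immature hair cells take up little gentamicin, so these pairs can survive. Missing only two or three divisions would hide four to six of perhaps ten replacements, comparable to the whole effect you want to measure.

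Delayed death and later divisions should still contribute, so treated larvae will probably exceed controls, but the gap could be small despite vigorous regeneration. There is a substantial risk of undercounting proliferative replacement, and a mutant that merely divides later could appear to regenerate better.

I would therefore run the pilot with EdU present in both groups from the start of gentamicin or mock exposure through recovery. Stain the larvae fixed after the rinses for EdU too, to see how much division the original schedule would have missed.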